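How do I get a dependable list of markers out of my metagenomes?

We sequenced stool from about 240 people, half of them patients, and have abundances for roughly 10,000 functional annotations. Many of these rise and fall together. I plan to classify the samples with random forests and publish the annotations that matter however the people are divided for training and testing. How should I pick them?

Best answer: Rank by averaged Gini importance. Your rule eliminates any annotation that misses one cutoff, so stable rankings matter most. SHAP may seem more principled, but it can leave a much shorter list, or an empty one, at similar accuracy.

Make ten train/test splits. In each training set, fit 20 forests with different seeds and validation subsets, and average their `feature_importances_`. Plot the averages in descending order and keep everything above the knee, the point farthest below the line connecting the ends. Refit on those annotations for up to five rounds, recording which appear in ten splits, at least eight, and at least one.

Look first at the round with the best median AUC. If its list is tiny, go back, because easily separated groups let pruning remove informative annotations at no cost in accuracy.

Check that the list levels off as splits accumulate and that test AUC stays near the unpruned model's, then confirm it in another cohort. Experience with the two metrics varies between labs, so compare their selection frequencies on your own splits.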